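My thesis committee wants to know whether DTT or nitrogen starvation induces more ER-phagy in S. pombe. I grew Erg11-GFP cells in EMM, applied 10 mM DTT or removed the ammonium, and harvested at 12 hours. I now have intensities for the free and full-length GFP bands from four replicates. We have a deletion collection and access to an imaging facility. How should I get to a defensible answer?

Build your answer on how much membrane is captured and delivered. Those band intensities also reflect vacuolar protease activity, which DTT can reduce, so a weaker DTT band would leave the question open.

Take fsc1Δ from your collection, since its fusion defect preserves autophagosomes for counting. Repeat your treatments with an untreated control, fix in 1% glutaraldehyde and 4% potassium permanganate, and request thin-section electron micrographs. Using a fixed selection rule, examine more than 50 cells per condition and report double rings per cell. These are autophagosomes holding membrane presumed to be ER.

Include fsc1Δ yep1Δ and tally ordinary autophagosomes too. The selectivity of yep1 deletion is disputed, so losing double rings supports specificity only if ordinary autophagosomes survive under that treatment.

Next, add Cpy1-mCherry to your reporter strain and measure the rise over untreated cells in background-corrected vacuolar GFP divided by total cellular GFP. This is a pH-sensitive, unvalidated estimate.

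Show the committee these two rankings, with cleavage presented separately. If DTT leads by microscopy but trails on blots, impaired degradation is plausible, though unproven.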